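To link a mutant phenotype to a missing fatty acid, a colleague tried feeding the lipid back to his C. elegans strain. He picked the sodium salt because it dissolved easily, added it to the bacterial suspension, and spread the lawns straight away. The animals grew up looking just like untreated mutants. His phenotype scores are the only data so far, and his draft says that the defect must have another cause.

A fatty acid added to the food at seeding can succeed or fail depending on its chemical form. Arachidonate can rescue as the methyl ester while doing nothing detectable as the free acid at the same dose. Easier passage through membranes is the suspected reason, though it is unproven. Once in buffer, a sodium salt is the same species as the free acid, so the draft's conclusion is premature.

He should buy the high-purity methyl ester and dissolve it in ethanol, for instance at 100 mM. A starting dose of 50 µM then takes 0.5 µL of stock per milliliter of agar, stirred into the bacteria just before they are spread. Controls need an equal volume of ethanol, and the dose should be titrated for his phenotype. If the animals still look mutant, he should confirm that washed worms contain the lipid or its products before ruling it out.

The evidence covers few lipids, and the concern about salts is an inference. Plating salt and ester side by side would show whether form matters in his assay.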